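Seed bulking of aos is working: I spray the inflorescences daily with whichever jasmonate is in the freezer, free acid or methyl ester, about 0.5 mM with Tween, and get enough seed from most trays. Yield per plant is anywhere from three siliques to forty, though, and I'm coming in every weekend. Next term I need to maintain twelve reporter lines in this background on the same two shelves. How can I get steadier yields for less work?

I'd maintain the twelve lines as aos heterozygotes with the reporter homozygous. Heterozygotes are fully fertile without spraying, and a quarter of their progeny are mutants, identifiable by PCR or sterility. Keep fertile carriers from your crosses, or backcross to the parental reporter. Two or three plants per line give plenty of seed.

Where you need pure mutant seed, as for seedling assays, use only methyl jasmonate. The sprayed free acid rescues poorly, probably because little reaches the anthers inside closed buds, so alternating may explain much of your variation. Try the ester at 30 µl per 100 ml (about 1.4 mM) in 0.02% Tween 20, freshly mixed and well shaken.

Grow four to six plants per line and start once several shoots are flowering. Dip or thoroughly wet every bud cluster Monday to Friday for two to three weeks, covering for an hour or two afterwards, away from experimental plants. Only buds shortly before opening respond, so skipping weekends just leaves a few empty siliques along each stem. If a plant lags after a week, check that its side shoots are getting wet and treat it for an extra week.

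Bulk four lines at a time, sleeved to prevent mixing. Twenty well-filled siliques give several hundred seeds, which keep for years stored cool and dry, so each line should rarely need shelf space.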